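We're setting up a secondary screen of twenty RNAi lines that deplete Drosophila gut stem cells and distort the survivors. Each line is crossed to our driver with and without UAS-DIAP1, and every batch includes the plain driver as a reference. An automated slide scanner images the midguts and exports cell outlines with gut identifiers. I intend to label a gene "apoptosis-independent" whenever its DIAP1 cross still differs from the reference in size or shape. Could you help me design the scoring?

Add a DIAP1-only cross to every batch before you scan anything. DIAP1 can increase stem cell area with no RNAi present, and bigger cells have more winding outlines across genotypes. Your rule could consequently pass line after line because of the transgene they share. The supporting evidence is slim, so let each batch show how large these effects are.

1. Keep all crosses the same age, and check for each line that DIAP1 lessens stem cell depletion.
2. Extract area, aspect ratio (major axis divided by minor axis) and form factor (4π × area/perimeter²). A low form factor with a high aspect ratio may simply indicate a long cell.
3. Score size against the batch's DIAP1-only distribution. Flag apoptosis-independent enlargement only where RNAi plus DIAP1 goes beyond it. Label lines that merely equal it "unresolved".
4. Produce a scatterplot of form factor versus area, with a Spearman coefficient, for every cross.
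5. Where sizes differ and shape varies with size, set an area gate that all four relevant genotypes occupy. Derive it from your scanner's measurements, confirm that gated areas are alike, and print the counts, since the plain driver may supply few large cells. Subtracting the DIAP1-only average is no substitute, because a knockdown can alter how strongly shape follows size.
6. Reduce gated cells to a median for each gut. With Mann–Whitney tests, compare RNAi plus DIAP1 to DIAP1 alone to score persistence, and to RNAi alone to score rescue. Allow for multiple testing across your lines.
7. Rerun with the gate moved, and retain ungated scores, because enlargement may be one of a gene's true effects.

Label a shape defect "probably not mainly apoptotic" when gated RNAi cells are about equally distorted with or without DIAP1 and more distorted than DIAP1-only cells. Those hits could still involve another form of cell death.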